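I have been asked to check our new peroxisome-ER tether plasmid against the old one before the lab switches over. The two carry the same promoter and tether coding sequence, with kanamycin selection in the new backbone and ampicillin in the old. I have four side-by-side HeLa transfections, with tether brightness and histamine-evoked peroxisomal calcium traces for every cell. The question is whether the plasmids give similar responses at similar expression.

First I need to establish whether the cells are making different proteins, because that decides whether brightness is a fair basis for matching.

If the linkers differed, it would not be. One protein might reach peroxisomes poorly while the other collected them beside the nucleus, so equally bright cells could differ in much more than membrane spacing. I would then measure targeting and position. I would also ask for recordings with and without ACBD5 knockdown, since native contacts can make unequal tethers look alike.

But these plasmids encode the same protein. Swapping the bacterial selection marker leaves the linker and both anchors untouched. A backbone might affect how much tether is made, and brightness measures that. I have no reason to add a knockdown.

So I'll select cells in the shared brightness range, calculate baseline, peak and rise, and average within each transfection. I'll report the paired differences with confidence intervals, and call the responses similar if those intervals fit within a tolerance we agree on beforehand.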